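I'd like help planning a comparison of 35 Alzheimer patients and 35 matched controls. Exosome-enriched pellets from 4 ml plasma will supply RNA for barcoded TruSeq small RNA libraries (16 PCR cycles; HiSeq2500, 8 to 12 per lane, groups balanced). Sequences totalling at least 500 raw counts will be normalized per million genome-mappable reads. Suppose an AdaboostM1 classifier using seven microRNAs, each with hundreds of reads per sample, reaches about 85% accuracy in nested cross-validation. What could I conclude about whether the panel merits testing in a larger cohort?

Small RNA sequencing measures relative abundance. Adapter ligation and PCR favour some microRNAs over others, but those preferences depend mainly on sequence and apply to patients and controls alike. Balancing the groups across lanes keeps lane effects from posing as disease, and at hundreds of reads per microRNA, counting noise is roughly 10% or less, usually well below the variation between people.

With hundreds of candidates and only 70 participants, the natural question is whether boosting could find a convincing pattern by chance. It could if the same people were used both to choose the markers and to score them. Nested cross-validation, with selection and tuning kept inside the training folds, prevents that by scoring each model on people it has never seen. An accuracy of 85% means about 60 of 70 classified correctly, against 35 expected by chance. A rough uncertainty range is 75 to 92%, and although cross-validation makes the true range somewhat wider, even its lower end would be interesting.

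You could therefore conclude that the panel carries a promising signal and merits testing in a larger cohort. Fix the seven microRNAs, the normalization, the model and the decision threshold beforehand, then apply them blind to independent participants. About 200 people per group would estimate sensitivity and specificity to within roughly five percentage points each.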